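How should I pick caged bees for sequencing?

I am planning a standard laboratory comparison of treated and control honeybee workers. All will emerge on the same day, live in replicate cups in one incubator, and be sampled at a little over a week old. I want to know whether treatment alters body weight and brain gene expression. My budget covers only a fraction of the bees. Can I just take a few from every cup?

Each cup produces its own mixture of bees, because workers keep maturing at individual rates, even in the dark. By day 8, some resemble nurses and others resemble foragers. One cup may have no forager-like bees while another has over half. That difference can involve around tenfold more brain genes than a microbiota treatment does, and forager-like bees weigh less. An unlucky draw can thus create or conceal both effects you care about, so identify each bee's state before picking.

1. Randomly collect more bees than you can sequence, plus nurses with pollen-filled guts and returning pollen foragers from the source hives.
2. Weigh bodies and guts. While dissecting brains, score hypopharyngeal glands blind, from 1 (degenerated) to 5 (fully developed).
3. Keep each gutted thorax and abdomen at −80°C, unwashed and unhomogenized.
4. Extract cuticular hydrocarbons in hexane for ten minutes, concentrate to about 100 µL, and run GC–MS with treatments balanced across runs.
5. Drop failed extractions, non-hydrocarbons, compounds always below 0.1%, and compounds present in under half the samples of every treatment. Divide each peak area by the total hydrocarbon area.
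6. Cluster using Euclidean distances and Ward's criterion, naming clusters after the hive bees they contain.
7. Check separation by Bray–Curtis ordination, and confirm that forager-like bees average lower weights and gland scores. Allow intermediates if they appear.
8. Tabulate states by cage and treatment. Using all randomly collected caged bees, test whether treatment predicts state in a binomial mixed model, with cage nested in colony as random effects.
9. Follow a preset selection rule, either balancing states or keeping only the commoner one if the other is scarce. If treatment changes state, select randomly instead and report adjusted and unadjusted results, since matching would remove some real effect.
10. Fit expression ~ treatment + state + batch with the same random effects, and assess overlap between treatment and state genes with a hypergeometric test.

The gain from this correction has not been measured directly, so see how your conclusions change when state is omitted.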